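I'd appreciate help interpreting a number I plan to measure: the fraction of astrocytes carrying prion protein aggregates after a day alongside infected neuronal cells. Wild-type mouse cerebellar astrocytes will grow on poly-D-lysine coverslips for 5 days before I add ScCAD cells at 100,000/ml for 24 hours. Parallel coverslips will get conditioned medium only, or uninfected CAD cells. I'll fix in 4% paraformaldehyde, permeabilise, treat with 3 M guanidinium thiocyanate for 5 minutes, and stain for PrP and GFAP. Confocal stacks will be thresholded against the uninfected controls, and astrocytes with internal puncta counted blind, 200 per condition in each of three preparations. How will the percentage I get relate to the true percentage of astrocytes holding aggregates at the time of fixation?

Your count asks whether an astrocyte contains aggregates, so their origin doesn't enter into it. Some could form from the astrocyte's own PrP after seeding, although uptake takes minutes to hours and substantial new accumulation generally takes days. Even if new formation were fast, those cells would still be true positives. It would matter only if you called the number a transfer rate.

The more relevant risk is donor material lying on top. Assuming 0.5 ml in a 2 cm² well, you add roughly 250 ScCAD cells per mm², or about one per well-spread astrocyte, so overlap will be common. Confocal axial resolution is roughly 0.7 µm, against a thickness of several micrometres near the astrocyte nucleus and a micrometre or less at its edge. You can therefore distinguish internal puncta in the cell body, but not reliably in the thin margins. Your uninfected controls won't reveal that error, so judge internal location in orthogonal views and reject ambiguous puncta under donor processes.

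In the other direction, thresholding loses faint aggregates, and GFAP doesn't outline all the cytoplasm. However, a cell needs only one clear punctum to score, and endocytosed material tends to concentrate in perinuclear vesicles within hours. Missing individual puncta should mainly cost you the most lightly loaded cells.

With internal location scored that way, your percentage should be a reasonable estimate of the fraction holding detectable aggregates at fixation, and probably somewhat below the fraction holding any aggregate at all. It needs no correction for locally seeded aggregates, and it doesn't by itself show lasting infection.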